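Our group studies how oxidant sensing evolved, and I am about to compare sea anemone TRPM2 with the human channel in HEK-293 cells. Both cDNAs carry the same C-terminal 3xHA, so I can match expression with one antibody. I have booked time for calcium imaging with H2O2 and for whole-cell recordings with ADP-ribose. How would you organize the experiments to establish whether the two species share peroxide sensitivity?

Rebuild both plasmids first, because that shared tag could reverse your answer. On human TRPM2, triple HA all but removes the peroxide response and strongly depresses ADP-ribose currents, despite surface expression. On the anemone channel, it spares those currents but creates a peroxide response absent from wild type. The likely explanation is disturbance of NUDT9H, which the human channel needs for gating and the anemone channel apparently uses to degrade ADP-ribose.

Place a stop immediately behind the first HA copy in each plasmid, and sequence to verify that the remaining repeats are untranslated. This largely restores human channel function and reduces the anemone artifact.

For each species, run single-HA, untagged and mock cells together. Image with Fura-2 during 10 mM H2O2, looking for gained as well as lost responses. Measure peak current divided by capacitance at 0.2 and 0.6 mM ADP-ribose, keeping pipette calcium identical. Check surface detection too, loading more protein if necessary.

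One copy is not proven fully neutral, so rest your evolutionary conclusion on the untagged channels.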